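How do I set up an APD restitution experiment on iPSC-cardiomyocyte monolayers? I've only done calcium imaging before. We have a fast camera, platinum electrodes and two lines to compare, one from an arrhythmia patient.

Use a voltage dye and start with dynamic restitution, pacing progressively faster and plotting APD against the preceding diastolic interval.

1. Grow confluent monolayers to about day 30 or later, with 7 to 10 days after replating. Aim for six per line from each of three differentiations.
2. Load FluoVolt at 1:1000 for 20 to 30 minutes, then wash into Tyrode's with 1.8 mM calcium at 35 to 37 °C. GFP filters work.
3. Image at about 500 frames per second, binning heavily because signals are much smaller than with calcium. Illuminate only while recording. If motion distorts repolarisation, add 5 to 10 µM blebbistatin, but blue light makes it phototoxic, so red BeRST 1 pairs better.
4. Record ten spontaneous beats as a baseline, then pace with 5 ms biphasic pulses at 1.5 times threshold.
5. Start at a 1000 ms cycle length, or just faster than spontaneous beating. Shorten by 100 ms to 500 ms, then by 20 ms until capture fails. Give 30 to 50 beats per step and record the last ten. Finally, repeat the first step to check for rundown.
6. Measure APD80, and take diastolic interval as cycle length minus APD80. Compare maximum slope, alternans onset and fastest captured rate, analysing alternating beats separately. Report the fraction of monolayers captured at each step, because those with long APDs tend to drop out first, making the lines look more alike at fast rates. Compare baseline APD near 1 Hz or slower.

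If premature beats trigger the patient's arrhythmia, add an S1S2 protocol, with ten steady beats followed by one progressively earlier stimulus.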